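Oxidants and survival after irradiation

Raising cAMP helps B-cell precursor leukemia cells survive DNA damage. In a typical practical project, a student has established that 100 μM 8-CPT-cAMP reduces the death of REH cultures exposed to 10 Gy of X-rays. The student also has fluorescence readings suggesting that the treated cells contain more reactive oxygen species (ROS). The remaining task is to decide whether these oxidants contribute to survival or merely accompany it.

Most workers would add N-acetylcysteine (NAC) after showing that it is harmless alone, but that control misses a lethal interaction. Combined with 8-CPT-cAMP, 10 mM NAC can kill a third or more of these cells within a day without radiation. The deaths masquerade as lost protection, although they appear unrelated to scavenging. Lower doses are not known to be safe.

Use ascorbate, which removes ROS without this effect.

1. Compare vehicle, agonist, ascorbate and the mixture in unirradiated cultures. Proceed only if the mixture causes no clear excess of death.
2. Incubate 4 × 10⁵ cells/mL with 100 μM ascorbate for one hour, add the agonist, and irradiate after 45 minutes. Include all four treatments, each with an unirradiated partner.
3. Confirm ROS suppression with CellROX Green at two hours.
4. Score propidium iodide exclusion at 24 hours, and express killing as 1 − (irradiated viability / partner viability).

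Protection is the drop in killing produced by the agonist. If it persists while ROS falls, the evidence is against dependence. If both decline, seek confirmation with another compatible scavenger.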